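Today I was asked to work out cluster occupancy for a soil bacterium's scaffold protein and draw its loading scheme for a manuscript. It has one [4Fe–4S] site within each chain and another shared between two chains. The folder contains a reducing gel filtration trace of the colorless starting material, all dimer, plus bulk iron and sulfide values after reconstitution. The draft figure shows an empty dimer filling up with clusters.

A trace like this arises when protein loses its cluster, or never gets one, during expression and aerobic purification. The vacant cysteines may stay empty, or they may catch a colorless metal that ties two chains together despite reductant. I therefore cannot yet draw an empty dimer, or assume that everything is dimeric after loading. Both the figure and my denominator depend on finding out.

1. Above all, I need stripped protein. I will use 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, at room temperature overnight. I cannot count on brief EDTA exposure.

2. I will put stripped and original samples over the same calibrated column, equally concentrated, in degassed reducing buffer. Conversion to monomer would point to a metal bridge.

3. I will replace the shared cysteines with alanines and check folding by NMR or CD. Monomer with and without chelator would locate the link. Deleting the internal site separately will tell me whether the shared site is enough.

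4. With the chelator removed, I will reconstitute overnight in the glovebox using 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide, then desalt. Perhaps only half or so will dimerize, and the bridging mutant should not. Monomer could be colored here through its internal site.

5. I will assay iron and acid-labile sulfide straight away, since bridging clusters can decay within hours even anaerobically. If only dimers carry cluster, clusters per dimer equal bulk iron per two subunits divided by 4f, with f the fraction of protein in dimers. Otherwise I must assay the isolated dimer peak. Subtracting the internal clusters estimates bridging occupancy.

If the tests agree, I will redraw the scheme with monomers joined by the incoming cluster. A dimer that outlasts mutation and confirmed metal removal probably has its own interface. The precedent is narrow and its metal was only inferred, so I want elemental analysis on either side of chelation. My caption will also say that partners could alter the state in cells.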